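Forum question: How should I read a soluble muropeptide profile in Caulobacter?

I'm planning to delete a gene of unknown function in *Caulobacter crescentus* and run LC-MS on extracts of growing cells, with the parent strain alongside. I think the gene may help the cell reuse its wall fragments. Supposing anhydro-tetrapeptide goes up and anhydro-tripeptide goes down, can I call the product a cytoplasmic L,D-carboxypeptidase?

Best answer: Look for UDP-MurNAc-tetrapeptide in those same runs before you name the enzyme. Check that you can see UDP-MurNAc-pentapeptide too, or a missing peak will tell you nothing.

Your interpretation is the usual one, but in *Acinetobacter baumannii* two different losses give that profile. Without the carboxypeptidase ElsL, imported fragments go untrimmed. Without the periplasmic L,D-transpeptidase LdtAb, the same shift appears, probably because the wall shedding the fragments has no tripeptide stems. The precursor tells them apart, since UDP-MurNAc-tetrapeptide is abundant without ElsL and undetectable when only LdtAb is missing.

Whether *Caulobacter* behaves this way is an open question, so let the result choose your next experiment. If the precursor builds up, pursue the carboxypeptidase. Compare an import-blocked version of your mutant with the import-blocked parent, and assay the purified protein. If the precursor is absent, digest purified sacculi with muramidase and compare them with the parent's. Loss of 3-3 cross-links and tripeptide stems would point toward a transpeptidase, so leave the gene unnamed until you have that wall profile.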